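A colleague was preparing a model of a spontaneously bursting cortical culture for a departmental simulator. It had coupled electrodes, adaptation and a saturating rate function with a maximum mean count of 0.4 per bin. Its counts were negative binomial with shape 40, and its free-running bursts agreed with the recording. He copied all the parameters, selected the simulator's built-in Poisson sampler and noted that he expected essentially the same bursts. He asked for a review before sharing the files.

His expectation is sound, and the export can go ahead.

This substitution causes trouble when the mean count λ during bursts approaches or exceeds the shape r. Negative-binomial sampling then produces many more empty bins than Poisson sampling, and those gaps appear to knock a saturated network out of its active state. In such a model, retaining the parameters under Poisson tends to leave bursts frequent but drawn out, while refitting under Poisson tends to make them very rare. That picture is only qualitative, but it would justify carrying over the original noise through a gamma multiplier on the rate.

Here, λ cannot exceed 0.4 and r is 40. The variance relative to Poisson, 1 + λ/r, is therefore at most 1.01. At the ceiling, the chance of an empty bin is (1 + λ/r)^(−r) in the original and exp(−λ) in the export, and both come to about 67%. Whatever stops this model's bursts, the new sampler leaves it practically intact.

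The ordinary procedure is enough:

1. Transfer the biases, coupling filters, adaptation gains and time constants as they stand.
2. Keep the original bin width, and check whether the simulator expects counts per bin or spikes per second.
3. Confirm that it uses the same saturating function and adaptation update, by giving both programs one spike history and comparing their mean counts.
4. Draw counts from Poisson(λ), and let the network run on its own output.
5. Compare burst durations, sizes, intervals and electrode activation order with the recording, as for any export.
6. Record the sampler and the original shape value in the accompanying notes.

There is no reason to add a gamma multiplier or to refit. If the routine comparison reveals a large mismatch, he should look first for a transcription or units error.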